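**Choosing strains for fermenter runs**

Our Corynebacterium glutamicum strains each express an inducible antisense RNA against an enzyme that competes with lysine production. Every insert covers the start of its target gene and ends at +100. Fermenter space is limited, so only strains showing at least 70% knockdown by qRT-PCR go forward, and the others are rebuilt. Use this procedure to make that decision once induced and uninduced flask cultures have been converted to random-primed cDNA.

1. Place one primer near +20 and the other near +180. Straddling the insert's boundary measures the targeted site without amplifying antisense or plasmid.
2. Advance strains whose reference-normalized fraction remaining, 2^(−ΔΔCt), is 0.30 or less with this pair, since that meets the cutoff.
3. Never reject on downstream amplicons alone, because downstream RNA can survive successful silencing.
4. Run a downstream pair for comparison, because findings differ between labs and local loss needs checking here.
5. Assay enzyme activity before rebuilding, because antisense may block translation without removing RNA.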